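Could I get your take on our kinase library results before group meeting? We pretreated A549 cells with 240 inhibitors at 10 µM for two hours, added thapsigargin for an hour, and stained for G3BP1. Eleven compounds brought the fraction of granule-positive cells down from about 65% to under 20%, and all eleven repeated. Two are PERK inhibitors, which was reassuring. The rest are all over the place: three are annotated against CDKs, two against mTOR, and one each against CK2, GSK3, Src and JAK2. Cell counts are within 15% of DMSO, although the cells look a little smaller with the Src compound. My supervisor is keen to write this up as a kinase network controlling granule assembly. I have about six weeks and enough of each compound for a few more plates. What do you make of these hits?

You have reproducible hits, but I wouldn't call them a network yet. My bet is that several converge on PERK signaling or translation. At 10 µM, many inhibitors hit unintended kinases, and anything that weakens thapsigargin's ER stress signal will score. The CDK compounds may share a transcriptional block through CDK7 or CDK9, while mTOR inhibition can reduce both ER protein load and granule assembly. Some hits, especially any that block transcription, may also move nuclear RNA-binding proteins such as HuR into the cytoplasm, which can accompany granule loss despite intact eIF2α phosphorylation.

Spend the first two weeks sorting all eleven by PERK activation, phospho-eIF2α, puromycin incorporation and HuR staining, with and without thapsigargin. Also test granule formation with 500 µM arsenite for 45 minutes and 1 µM rocaglamide A for an hour, which bypasses eIF2α. Compounds that block only thapsigargin probably act on ER stress signaling, while those that block all three are your best assembly candidates, provided they don't stall elongation. A nuclear to cytoplasmic HuR ratio below DMSO's flags a possible shared indirect effect, without proving it.

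Then titrate the best two or three from 10 nM to 10 µM, looking for doses that suppress granules without moving HuR, and confirm each target with an unrelated inhibitor and knockdown. Order those reagents now. Check the CDK hits by EU incorporation, and inspect the Src images, since smaller cells can confuse granule detection.

At group meeting, I'd present “eleven suppressors of thapsigargin-induced granules” with this plan. One validated mechanism is realistic in six weeks, and several validated targets would give your supervisor's idea a footing.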